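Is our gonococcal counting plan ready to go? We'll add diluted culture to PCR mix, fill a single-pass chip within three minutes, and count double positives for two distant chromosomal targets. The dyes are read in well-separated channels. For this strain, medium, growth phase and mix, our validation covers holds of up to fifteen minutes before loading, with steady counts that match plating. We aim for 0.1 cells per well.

People will ask about bleed-through creating false doubles, but your well-separated channels deal with that.

I looked harder at the time your cells spend in reagent before being walled off. Anything that ruptures during such an interval sends its markers to different wells and drops out of the count. PCR mixes can do this to gonococci, hence the advice to load cells in medium, then mix, then oil.

For that to bias your result, appreciable lysis has to occur before the chip is filled. Three minutes alone would be no assurance. However, counts that match plates and stay level for fifteen minutes, under your exact conditions, are the evidence that justifies premixing, and you are well inside that window.

Run it as written: premix, fill, seal and cycle, then apply the normal correction for chance coincidence.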